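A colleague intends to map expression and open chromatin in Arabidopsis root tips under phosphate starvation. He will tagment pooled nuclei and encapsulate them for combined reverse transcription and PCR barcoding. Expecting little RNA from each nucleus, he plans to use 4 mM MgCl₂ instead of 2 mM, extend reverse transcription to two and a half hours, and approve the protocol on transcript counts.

**Review**

His approval criterion overlooks half the experiment. In mouse fibroblast nuclei, both changes boost RNA while depressing the ATAC fraction of reads in peaks (FRiP). He should anticipate that in roots too.

I recommend staying at 4 mM, limiting reverse transcription to 90 minutes at 42°C and, above all, adding two reagents before encapsulation. These are unamplifiable decoy DNA at 1 µM and a 3′-blocked complement of the Tn5 adapter at 0.5 µM, both final in the droplet. In fibroblasts they repair most of the FRiP loss and leave RNA yield intact.

That rescue is not established for plants. His pilot should therefore split one tagmented sample into duplicate reactions at 2 mM, 4 mM, and 4 mM with both reagents. He should assess UMIs and FRiP at matched depth, with common peaks and no FRiP cutoff.

Equal FRiP throughout, within duplicate variation, makes the reagents optional for FRiP. An uncorrected decline calls for less magnesium or a shorter incubation. If they correct a decline, he should keep both for the starvation experiment.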